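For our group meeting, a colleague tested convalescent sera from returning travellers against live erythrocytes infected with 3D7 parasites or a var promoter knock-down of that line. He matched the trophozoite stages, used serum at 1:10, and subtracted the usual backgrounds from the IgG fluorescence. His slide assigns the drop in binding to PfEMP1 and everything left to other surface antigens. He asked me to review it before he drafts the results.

The slide probably makes the other antigens look about twice as important as they are, because knock-down cells seem to retain some PfEMP1. I recommended repeating the staining with a matched SBP1 knockout, or with knock-down cells given 10 µg/mL trypsin for 15 minutes at 37 °C, then inhibited and washed. That dose reportedly leaves RIFINs intact, whereas 1 mg/mL cleaves them. Dividing this new signal by the mock parental signal gives the other-antigen share, and the rest estimates PfEMP1. Validation is sparse, so he should verify RIFIN survival by blotting.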